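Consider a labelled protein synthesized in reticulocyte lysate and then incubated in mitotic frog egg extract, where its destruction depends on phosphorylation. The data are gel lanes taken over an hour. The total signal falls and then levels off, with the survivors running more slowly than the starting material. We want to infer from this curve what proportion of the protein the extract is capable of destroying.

The natural first estimate is one minus the plateau, where the plateau is the final signal in all bands divided by the initial total. That assumes the starting state is irrelevant.

Suppose instead that molecules cross several degradable, partly phosphorylated states before becoming hyperphosphorylated and protected. In a simple model, each state is destroyed at rate d or advances at rate k. A molecule with n such states to cross survives with probability [k/(k+d)]^n. Lysate kinases acting during translation can reduce n, which raises the plateau and understates the degradable fraction.

The remedy is therefore to reset n. Treat part of the translation with bead-bound alkaline phosphatase for 30 minutes at 37°C, titrating until only the fastest band remains. The enzyme must not enter the extract, so remove the beads on a desalting spin column. Desalt an untreated portion too, and assay both in one extract with matched counts and lysate content.

The model predicts a later top band and a lower plateau after treatment. Its experimental support is limited to one protein, so let the comparison decide. Matching curves mean that treatment is unnecessary.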